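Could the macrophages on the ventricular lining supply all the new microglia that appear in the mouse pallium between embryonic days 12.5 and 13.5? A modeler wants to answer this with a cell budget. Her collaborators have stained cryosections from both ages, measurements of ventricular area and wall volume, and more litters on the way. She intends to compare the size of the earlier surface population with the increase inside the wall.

Each count is what remains after a living brain has been fixed, soaked, cut and rinsed. Cells in the wall pass through these steps enclosed in tissue. Cells on the lining have only their adhesion, and many detach, even when sections are mounted on slides. Some settle on the glass and appear to have been floating.

Write the budget as

Q = sA / (w₂V₂ − w₁V₁),

where s is the earlier surface density, A is the lining's area, and w and V are wall density and volume at each age. Ignoring division, death and new arrivals, Q below one means the starting pool is too small. Detachment shrinks the numerator while sparing the denominator, so an adequate supply could be wrongly rejected.

Rescaling would require a known, uniform loss, and switching to uncovered floating sections produces patchy loss. Thus s must be measured again with the cells secured as soon as cutting exposes them.

Set fixed, carefully staged brains in agarose without opening the ventricles, and slice them at roughly 500 µm on a vibratome. Next comes the step on which Q depends: handling each slice as little as possible, drip fresh agarose over it. Let this harden under a coverslip, remove the glass, and immunostain the encased slice. Use CD206 for the macrophages, ZO-1 for the lining, and Iba1 as well if no reporter is present. Tune the conditions beforehand, beginning from 4% paraformaldehyde, 2–3% low-melting agarose at about 37°C and one to three days in antibody.

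Plot signal against depth and use evenly labeled confocal planes away from either cut face. Obtain s from attached cells per area and w from wall cells per volume, listing free luminal cells apart.

Validation is still sparse, especially for Iba1 counts. Before computing Q, look for clumps, stripped stretches and cells on the glass, and compare reporter images taken before and after staining where possible.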